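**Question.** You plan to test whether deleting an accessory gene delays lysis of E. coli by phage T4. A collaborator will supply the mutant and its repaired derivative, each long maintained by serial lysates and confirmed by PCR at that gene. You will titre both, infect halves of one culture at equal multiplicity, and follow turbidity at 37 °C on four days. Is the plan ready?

**Model answer.** Unequal doses are the obvious worry, but titration and matched multiplicity cover that. Less secure is treating two separately kept lines as identical after inspecting one site. Old stocks collect changes whose effects get credited to the experiment. In fruit flies, a stock used merely to switch on transgenes in glia can itself stall the dismantling of nerve-muscle junctions, for unknown reasons, exaggerating the transgene's effect.

Either phage might likewise carry an unnoticed mutation that creates or hides a delay, and all four repeats would reproduce it.

The plan therefore needs a test of shared background. Sequence the whole genomes of both working lysates, align them to one reference, and limit further passage. They should share essentially every near-fixed variant outside the repair. If they don't, obtain a pair rebuilt from one clone and resequence it before blaming the gene.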